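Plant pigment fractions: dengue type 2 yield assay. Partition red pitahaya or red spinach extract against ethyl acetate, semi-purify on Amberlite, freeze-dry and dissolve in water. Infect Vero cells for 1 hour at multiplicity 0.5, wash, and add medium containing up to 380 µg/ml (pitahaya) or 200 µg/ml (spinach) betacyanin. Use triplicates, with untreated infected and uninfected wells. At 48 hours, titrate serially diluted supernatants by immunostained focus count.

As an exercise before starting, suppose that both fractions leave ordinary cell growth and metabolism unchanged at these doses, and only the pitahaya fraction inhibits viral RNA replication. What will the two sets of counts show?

The pitahaya supernatants will give fewer foci than the untreated infected controls, with titres falling as the dose rises through its active range. The spinach supernatants should give about the same titres as those controls, and the uninfected wells will give no foci.

Both fractions are added after the hour of infection and the wash, so all infected wells start with a similar number of infected cells. Over 48 hours, dengue virus replicates, releases progeny and spreads to further cells. Inhibiting RNA replication leaves fewer genomes to package, so less infectious virus accumulates in the pitahaya wells. The size of the fall depends on the strength of inhibition and cannot be predicted from the dose alone.

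A fraction that killed Vero cells would also lower the yield, but growth and metabolism are unchanged at these doses, so cell loss cannot account for the difference. Convert the counts to focus-forming units per ml using the dilution and inoculum volume, and report each dose as a log reduction from the untreated control.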